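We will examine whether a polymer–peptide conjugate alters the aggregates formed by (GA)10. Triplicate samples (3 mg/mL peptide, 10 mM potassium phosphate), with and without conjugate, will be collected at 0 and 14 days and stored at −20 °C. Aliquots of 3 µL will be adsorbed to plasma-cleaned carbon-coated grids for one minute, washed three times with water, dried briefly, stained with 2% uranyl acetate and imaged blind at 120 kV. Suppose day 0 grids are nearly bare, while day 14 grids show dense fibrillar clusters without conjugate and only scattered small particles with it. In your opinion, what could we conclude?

The first thing to consider is whether the preparation could create those structures. Phosphate precipitates uranyl ions, and the deposits can resemble particles or clusters. However, you start with only 10 mM phosphate and wash three times with water before staining, which should leave very little. To explain your result, deposits would also have to spare the day 0 grids and take different forms in the two day 14 groups, despite identical buffer. That is very unlikely.

Freezing could also promote aggregation by concentrating the peptide as ice forms. But the day 0 samples are frozen and thawed too, and they are nearly bare, so freezing alone does not generate the fibrils. Those grids also argue against the small particles being simply the conjugate as added. Freezing might affect how tightly existing fibrils cluster, so I would put more weight on the presence of fibrils than on cluster size.

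Finally, a grid shows only what adsorbs and survives washing, and a polymer could reduce sticking. That could readily change the apparent amount of material. To account for the entire contrast, though, it would have to exclude virtually every fibril from triplicate samples at 3 mg/mL while still allowing small particles to attach. A real change in assembly is the likelier explanation.

I would conclude that (GA)10 forms fibrillar aggregates over 14 days and that the conjugate alters this, suppressing the fibrillar clusters and leaving small particles as the visible species. That answers your question. The images do not establish how much peptide remains soluble, what the particles contain, or whether fibril formation is prevented or merely delayed. If you also want to claim less total aggregation, measure the peptide in supernatant and pellet after centrifugation.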